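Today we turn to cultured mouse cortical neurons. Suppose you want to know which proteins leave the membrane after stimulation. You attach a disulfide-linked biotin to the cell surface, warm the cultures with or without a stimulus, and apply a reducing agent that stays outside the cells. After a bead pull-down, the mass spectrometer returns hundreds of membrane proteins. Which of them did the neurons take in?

A protein reaches that list by keeping its biotin, either because it sheltered inside or because reduction missed it. The beads cannot tell which. For uptake f and surviving surface fraction r, the misleading share is r(1 − f)/[f + r(1 − f)]. When both are 1%, half your signal never went in.

So measure first. Fix and permeabilize cells, stain with fluorescent streptavidin and run flow cytometry, calling unstripped cells the total. Never-warmed, stripped cells give r, and the extra signal in warmed, stripped cells gives f. Confirm r on a nonreducing blot against diluted unstripped lysate. Depending on the lab, it may be a couple of percent or below a tenth of a percent.

Now for the bench work, all at 0–4 °C, with calcium and magnesium in your PBS. Chill for ten minutes. Strip three times in darkness, for 10–20 minutes each, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA. Rinse, quench with 5 mg/mL iodoacetamide for ten minutes in darkness, and wash.

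Here is the decisive move if your background matters. While membranes still protect the internal pool, add 25–50 µg/mL free streptavidin in PBS with 1% BSA for thirty minutes. Then wash five times, or the excess will seize your real signal at lysis.

Lyse for twenty minutes in reductant-free RIPA, spin at 18,000 × g for ten, and dilute 1:4 in PBS with protease inhibitors. Capture on streptavidin beads, wash with detergent and high salt, and elute with 150 mM MesNa in PBS with 0.1% Triton X-100.

Carry never-warmed neurons through everything, subtract their peptide areas before taking ratios, and doubt anything near them. Measure surface abundance in both conditions too.

The block is not widely validated, so titrate it until your control resembles unlabeled neurons while internal staining survives.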